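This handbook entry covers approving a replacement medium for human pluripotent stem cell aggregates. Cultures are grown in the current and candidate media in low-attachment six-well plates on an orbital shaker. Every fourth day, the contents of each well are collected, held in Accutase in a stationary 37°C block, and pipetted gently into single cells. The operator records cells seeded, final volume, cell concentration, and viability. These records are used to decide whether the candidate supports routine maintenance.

The digestion takes place in a stationary block, so the cells are never stirred in enzyme. Large losses behind good viability are a concern when a new medium is paired with fast, low-volume dissociation inside a bioreactor. That process needs checking against a gently digested sample. Ours is already gentle, so use the harvest counts directly.

1. Seed at least three wells per medium at equal density, so that ordinary variation between wells is visible.
2. Feed and digest both groups on the same schedule, so that handling does not confound the comparison.
3. Multiply viable cells/mL by final volume and divide by viable cells seeded. This fold expansion is the main measure of performance.
4. Record viability and aggregate appearance, because deterioration can accompany adequate growth.
5. Repeat for at least three passages, since effects of a medium can emerge slowly.
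6. Approve the candidate for this plate procedure if growth, morphology, and routine pluripotency markers match the control, because maintenance requires both cell numbers and identity.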